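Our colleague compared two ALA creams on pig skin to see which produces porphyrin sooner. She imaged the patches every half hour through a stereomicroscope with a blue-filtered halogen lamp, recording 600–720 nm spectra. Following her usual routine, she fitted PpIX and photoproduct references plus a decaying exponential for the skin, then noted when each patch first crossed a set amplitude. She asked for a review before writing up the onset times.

Refit before reporting those times. Halogen light leaking through the filter reflects off skin and can make the background climb, which a decaying exponential cannot follow. Early, weak PpIX is then probably underestimated, delaying the apparent onset. Replace the exponential with b₀ + b₁(λ − 660)/60, leaving both coefficients free in sign and the fluorophores nonnegative. Count a pixel as positive when its PpIX amplitude exceeds its own 99.99% confidence half-width from the fit. The size of the bias is unknown, so add known PpIX signals to pretreatment spectra and compare recovery under both models.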